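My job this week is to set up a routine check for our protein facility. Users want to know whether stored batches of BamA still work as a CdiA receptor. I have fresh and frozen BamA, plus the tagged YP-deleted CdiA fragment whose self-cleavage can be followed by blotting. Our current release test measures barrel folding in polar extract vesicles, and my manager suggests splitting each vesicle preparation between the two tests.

A cleaved band arises when CdiA docks on BamA, inserts, apparently under its own power, and cuts itself. The lipid therefore has to suit CdiA. Extract suits BamA's folding activity but gives no detectable cleavage, so sharing vesicles would make me fail every good batch.

I need a separate preparation in DMPC, which outperforms the shorter saturated PCs. I will mix 40 µl of sonicated 20 mg/ml lipid with 200 µl of 10 µM detergent-solubilised BamA, ice it for five minutes, and dilute with 8 ml of detergent-free buffer. After 30 minutes' chilling, I will pellet it (about 250,000 × g, two hours), resuspend in 200 µl, and sonicate briefly.

Each test gets about 2.5 µM BamA and 1 µM CdiA fresh from urea, for four hours at a steady 25 °C. My score is cleaved/(cleaved + uncleaved). Fresh BamA should reach roughly 0.7 or more and empty liposomes only about 0.1, leaving plenty of room to spot deterioration. Those expectations rest on one fragment, so I will run both references every time.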